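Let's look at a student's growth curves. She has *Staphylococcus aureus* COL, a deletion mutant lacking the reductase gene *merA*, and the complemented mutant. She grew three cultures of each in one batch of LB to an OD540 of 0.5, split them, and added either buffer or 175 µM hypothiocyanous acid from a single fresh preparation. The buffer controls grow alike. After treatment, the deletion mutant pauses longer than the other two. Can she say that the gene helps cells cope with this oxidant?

Most of you would measure each strain's delay against its own buffer control and compare those delays. Here, that is the right analysis.

When would I hesitate? I would if the cultures being compared had grown in different media. COL is more sensitive to this oxidant in LB than in supplemented RPMI, although you might expect rich broth to protect it. Around 135–250 µM costs it one to two hours in LB, whereas the top of that range hardly affects it in RPMI. A difference between media could therefore pass for a difference between strains.

But all her cultures came from one batch of LB, so that explanation is unavailable. Go ahead and choose an OD within the period of resumed exponential growth. For each culture, subtract the time its control took to reach that OD from the time the treated portion took. Compare these delays across the independent replicates. A consistently longer delay that complementation reverses supports her conclusion that *merA* helps the cells cope under these conditions.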